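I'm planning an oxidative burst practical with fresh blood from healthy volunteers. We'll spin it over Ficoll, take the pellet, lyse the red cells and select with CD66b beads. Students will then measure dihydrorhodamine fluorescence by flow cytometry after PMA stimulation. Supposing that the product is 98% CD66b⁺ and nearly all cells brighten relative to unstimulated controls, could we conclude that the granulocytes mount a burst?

**Best answer:** You're selecting and identifying cells with the same marker, which goes wrong when it is carried into a setting where another population shares it. That can happen with the mononuclear layer in sepsis. There, CD66b-low CD14⁺ monocytic cells can join the CD66b-high granulocytes on the beads, count toward purity, and have their activity mistaken for that of neutrophils.

You, however, are starting from the pellet of healthy blood. Monocytes stay at the interface while granulocytes sediment, so density has already given you an overwhelmingly granulocytic set of leukocytes, independently of the antibody. This is also the textbook setting for CD66b as a granulocyte marker.

A response in nearly all of those cells would support your conclusion. Run the practical as written, and call them granulocytes.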